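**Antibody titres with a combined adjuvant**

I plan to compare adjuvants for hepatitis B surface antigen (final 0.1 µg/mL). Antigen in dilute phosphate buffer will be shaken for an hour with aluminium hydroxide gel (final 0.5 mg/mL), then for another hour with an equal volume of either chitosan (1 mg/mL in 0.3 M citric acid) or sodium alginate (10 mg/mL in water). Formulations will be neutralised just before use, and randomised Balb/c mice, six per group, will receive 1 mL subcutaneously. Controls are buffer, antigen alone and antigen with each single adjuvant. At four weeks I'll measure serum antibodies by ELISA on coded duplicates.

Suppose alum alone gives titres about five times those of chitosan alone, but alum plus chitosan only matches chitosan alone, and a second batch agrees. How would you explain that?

Most likely the citric acid used to dissolve the chitosan has stripped antigen from the alum, leaving effectively a chitosan-only vaccine.

Mixing equal volumes gives 0.15 M citric acid, roughly ten or more times the molar concentration of aluminium. Citrate competes strongly for the surface sites that hold the antigen, and an hour at around pH 2 will also start dissolving the gel. Neutralising won't reliably restore adsorption, because the citrate remains bound to aluminium. A second batch would simply repeat this chemistry, so the result doesn't establish that chitosan opposes alum immunologically.

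Prepare the chitosan in dilute acetate near pH 5.5, include an alum-plus-citric-acid control, and measure unbound antigen in each formulation's supernatant before immunising again.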